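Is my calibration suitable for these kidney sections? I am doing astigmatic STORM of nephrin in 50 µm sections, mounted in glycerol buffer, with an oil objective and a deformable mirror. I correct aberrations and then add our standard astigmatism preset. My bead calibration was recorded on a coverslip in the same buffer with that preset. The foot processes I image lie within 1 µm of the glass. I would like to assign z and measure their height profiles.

Yes, use your preset and your existing calibration.

A preset becomes a problem when you focus tens of micrometres into a sample whose refractive index differs from that of the oil. Higher-order spherical aberration then survives the mirror correction and makes the spots too round to encode z well. In that case, you would simulate the point spread function and raise the astigmatism with depth to preserve the calibration curve.

Your structures, however, are within 1 µm of the glass. The mismatch aberration scales with the distance between the coverslip and the molecule, so the section's total thickness does not enter into it. Your emission crosses almost no tissue on its way to the objective, and your beads were recorded under nearly the same conditions.

Go ahead and fit wx and wy, convert their difference to z with the bead curve, and apply your normal drift and focal shift corrections. Discard localizations outside the calibrated range, as usual, and measure the profiles. There is no reason to build a depth table for this experiment.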